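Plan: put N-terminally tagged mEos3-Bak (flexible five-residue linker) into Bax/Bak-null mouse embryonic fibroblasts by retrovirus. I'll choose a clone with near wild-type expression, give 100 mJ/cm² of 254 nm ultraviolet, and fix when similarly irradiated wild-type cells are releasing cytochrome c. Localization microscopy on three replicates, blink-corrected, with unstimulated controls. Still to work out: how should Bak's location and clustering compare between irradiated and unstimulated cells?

Let's draw Bak in a resting cell. Its C-terminal anchor already holds it in the mitochondrial outer membrane. Ultraviolet damage shifts the Bcl-2 family balance, partly through loss of Mcl-1, allowing Bak to dimerise and assemble into larger structures on that membrane.

Our clock comes from wild-type cells, which have Bax and untagged Bak, so will the clone keep the same time? Bak alone supports apoptosis in these fibroblasts, expression is near normal, and a flexibly linked N-terminal tag leaves the anchor and dimerisation surfaces available. The clone may lag somewhat, but it would have to lag enough for almost no cells to respond before we lost the contrast. More likely we change only the responding fraction, which cytochrome c staining in the clone would reveal.

Next, only one group's mEos3 sees ultraviolet, so any premature conversion or bleaching wouldn't cancel. Our dose is about 10¹⁷ photons per square centimetre, meaning roughly ten absorbed photons per fluorescent protein. Conversion and bleaching are inefficient per photon, so we should lose only a small fraction, far too little to hide large assemblies.

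Finally, does blinking cancel? The same fluorophore blinks in both groups, but correction can merge separate molecules where they are densely packed. That could make us undercount within clusters. It wouldn't erase them, and residual blinking in controls wouldn't mimic assemblies of tens to hundreds of molecules.

We should therefore see mainly mitochondrial Bak in both conditions. In unstimulated cells it should be spread fairly evenly along the outer membrane of tubular mitochondria, with only small groupings. In responding irradiated cells it should gather into dense clusters, roughly tens to hundreds of nanometres across, on fragmented mitochondria, with less diffuse signal between them. Irradiated cells that have not yet committed will still resemble the controls.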